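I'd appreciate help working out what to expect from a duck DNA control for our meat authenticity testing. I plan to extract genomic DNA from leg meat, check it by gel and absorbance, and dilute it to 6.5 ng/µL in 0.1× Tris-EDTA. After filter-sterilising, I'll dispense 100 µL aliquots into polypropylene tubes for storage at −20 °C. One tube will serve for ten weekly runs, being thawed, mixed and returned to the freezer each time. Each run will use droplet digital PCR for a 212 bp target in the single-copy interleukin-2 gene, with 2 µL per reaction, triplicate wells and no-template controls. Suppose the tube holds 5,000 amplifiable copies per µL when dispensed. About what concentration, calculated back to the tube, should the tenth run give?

The starting figures are consistent. A haploid duck genome weighs roughly 1.3 pg, so 6.5 ng/µL corresponds to about 5,000 copies of a single-copy gene per µL. Each reaction receives about 10,000 copies, or roughly 0.5 per droplet in a typical 20 µL reaction, comfortably within the working range. Ten triplicate runs consume 60 µL, so one tube is sufficient.

The main question is whether ten freeze-thaw cycles destroy targets. Freezing can shear long genomic DNA, but a copy is lost only when damage falls within the 212 bp amplicon. Even if the DNA were reduced to fragments averaging 10 kb, only about 2% of targets would be interrupted. A 10% loss would require breaks roughly every 2 kb, far more damage than ten cycles should cause in clean, buffered DNA. The dilute Tris-EDTA also limits acid damage and metal-dependent nuclease activity.

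Adsorption to the tube is another possibility, but each aliquot contains 650 ng of DNA. Losing 10% would require the polypropylene to retain 65 ng, which is unlikely in this low-salt buffer. Such losses matter mainly in much more dilute solutions. Any loss on the filter occurred before dispensing and is already reflected in the stated concentration.

The tenth run should therefore give about 5,000 copies/µL, calculated back to the tube, with no meaningful downward trend. Ordinary pipetting and run-to-run variation might put it roughly between 4,500 and 5,500. This corresponds to about 500 copies/µL in a 20 µL reaction, with negative no-template controls, provided the tube is kept tightly capped and is fully thawed, mixed and briefly spun before sampling.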